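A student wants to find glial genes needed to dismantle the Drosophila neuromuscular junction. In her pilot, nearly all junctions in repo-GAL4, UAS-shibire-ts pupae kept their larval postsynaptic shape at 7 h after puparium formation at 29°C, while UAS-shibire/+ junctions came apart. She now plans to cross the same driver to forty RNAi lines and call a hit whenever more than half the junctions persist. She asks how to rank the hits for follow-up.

**Question 1. What must she know before ranking anything?**

She needs to know how often junctions arrest with repo-GAL4 alone. Under these conditions, the driver stock can leave roughly half to two-thirds of junctions postsynaptically arrested without any effector. Her UAS-only control cannot reveal this because it lacks the driver. Every screen animal will carry that driver, so even inactive RNAi lines could pass her threshold. Most of her pilot effect could also be background.

**Question 2. How should she measure it?**

Before starting the screen, she should set up three crosses together: driver × UAS-shibire, driver × background strain, and UAS-shibire × background strain. She should also test an alternative driver, such as Gliotactin-GAL4, alone.

She should raise all genotypes at 18°C, shift white prepupae to 29°C together, and examine muscle 4 in segment A3 at 7 h. Continuous Dlg around boutons without filopodia counts as postsynaptic arrest. At least two distinct, linked boutons in the HRP stain count as presynaptic arrest, which is recorded separately. Developmental landmarks will show whether animals are generally delayed.

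For each score, excess arrest equals the experimental proportion minus the higher control proportion. She can obtain a confidence interval by resampling whole animals, since junctions from one pupa are not independent.

**Question 3. How does the answer change her screen?**

If the driver baseline is high, she should backcross or switch drivers first, because more pupae cannot create room below 100% arrest. If it is near zero, she can keep the stock. Evidence for high baselines is limited and stocks may differ, so her own measurement decides.

She should then rank lines by excess arrest and its uncertainty, using driver-only and RNAi-only controls raised on the screen's temperature schedule. Leading candidates need confirmation with an independent driver that has a low baseline.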